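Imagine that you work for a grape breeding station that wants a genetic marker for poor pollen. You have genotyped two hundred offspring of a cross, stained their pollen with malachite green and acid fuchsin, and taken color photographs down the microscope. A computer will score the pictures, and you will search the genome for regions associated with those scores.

Stained cytoplasm is not always a grain. In certain genotypes, viable grains bear small blobs that show in the green channel but not in red, where we count all grains. Since viability is 100 × green / red, one permissive size threshold inflates those genotypes on every slide. You could end up mapping blob formation! So measure real grains and choose two minimum areas. In red, go below the smallest aborted grain. In green, stop just below the smallest viable grain of any genotype. Check the outlines by eye before you map.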